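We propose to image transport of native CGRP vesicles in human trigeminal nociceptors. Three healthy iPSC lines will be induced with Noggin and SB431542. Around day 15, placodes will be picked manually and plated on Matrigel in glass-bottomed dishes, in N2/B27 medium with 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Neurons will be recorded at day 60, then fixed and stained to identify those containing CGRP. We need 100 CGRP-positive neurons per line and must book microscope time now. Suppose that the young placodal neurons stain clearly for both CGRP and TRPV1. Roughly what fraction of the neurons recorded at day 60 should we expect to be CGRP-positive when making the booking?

Your booking depends on whether staining in young neurons predicts their phenotype some six weeks later. Using an early marker that way works when it reports a settled identity and the culture continues to supply whatever maintains it. Clear CGRP and TRPV1 staining shows that your cells can start a nociceptor-like programme, but CGRP is a regulated product that sensory neurons can switch off while remaining healthy.

In a ganglion, where something like a third to a half of neurons contain CGRP, the peptidergic population is supported by target-derived NGF acting through TrkA. Your medium has no NGF. BDNF acts through TrkB and favours other sensory populations, so over time you could lose the peptidergic cells or keep them with little peptide. Either outcome lowers your yield, and persistent TRPV1 would not exclude the second, since the two markers are separately regulated.

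I considered whether anything else would fill that gap. Forskolin raises cAMP, which can stimulate CGRP transcription, but I would not count on 2 µM to replace sustained trophic support. Ascorbate helps peptide amidation without maintaining expression. Matrigel and non-neuronal cells carried over during picking may supply a little NGF, though in uncontrolled amounts. Using three lines gives little protection, because all three share the medium.

Identifying cells after recording makes a low fraction expensive, as every negative neuron consumes microscope time. Faint staining confined to the soma would also be of little use for assigning axonal vesicles. At 30%, you would need about 330 recordings per line, whereas at 2% you would need 5,000.

Expect only a few percent at most, and use 2% for planning, or about 5,000 recorded neurons per line, which probably makes this booking impractical. I am fairly confident the fraction will be low, but unsure of the figure, and near zero is a real risk. Stain sister dishes for CGRP around day 50, and keep any booking cancellable until then.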